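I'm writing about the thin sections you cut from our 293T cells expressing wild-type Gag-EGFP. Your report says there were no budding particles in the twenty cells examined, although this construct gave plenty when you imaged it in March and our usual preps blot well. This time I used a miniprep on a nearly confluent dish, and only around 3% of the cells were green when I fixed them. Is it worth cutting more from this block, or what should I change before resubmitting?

I wouldn't cut more from this block. With 3% of cells green, twenty random cells would include no expressing cell about half the time, and a thin section samples only a sliver of each. The result points to poor transfection and gives no reason to doubt the construct.

For the next submission, I would change these things:

- Use an endotoxin-free midiprep or maxiprep, ideally the March batch, because miniprep quality varies and can reduce transfection.
- Transfect healthy, low-passage cells at 60 to 70% confluence, since crowded cells take up DNA less well. About 2 µg DNA with 6 µg PEI per well of a six-well plate is a reasonable start.
- Check fluorescence at 24 hours and fix at 24 to 48 hours, only if roughly half or more are green, ideally with puncta at the membrane.
- Use the same fixative as in March, adding it gently because 293T cells detach easily.

A spare well with the miniprep, alongside the good DNA, will tell you whether DNA or cell density was responsible. If both transfect poorly, try fresh cells and reagent. If efficiency stays low, sort the green cells or use a gridded dish so we can target them.

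Please send a fluorescence image with the sample, and save the supernatant for a Gag blot to confirm release before we embed.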